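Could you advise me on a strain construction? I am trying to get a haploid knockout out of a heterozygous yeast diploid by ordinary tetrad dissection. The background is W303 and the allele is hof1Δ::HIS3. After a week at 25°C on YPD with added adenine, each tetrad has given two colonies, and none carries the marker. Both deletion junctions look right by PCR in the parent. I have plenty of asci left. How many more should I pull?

Change the plates before pulling any more. Your pattern is what this deletion does in W303 on rich agar at 25°C, and adenine does not rescue it. YPD feels like the safe choice, yet most of those missing spores would have grown on synthetic glucose medium in the same incubator.

Place your next tetrads directly on synthetic complete plates with nothing dropped out. Give them roughly four to seven days at 25°C and look for small colonies beside the large sisters. Then keep every subsequent patch, culture and cross on synthetic medium at 25°C.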